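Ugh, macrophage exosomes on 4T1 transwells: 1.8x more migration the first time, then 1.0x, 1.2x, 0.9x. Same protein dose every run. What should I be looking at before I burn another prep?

My bet is that there's little effect at this dose and the 1.8x was the outlier. Check the raw counts first: an unusually low control in run one would explain it, while high controls later would suggest background migration is masking an effect.

If run one holds up, compare macrophage records for polarisation, passage, viability and LPS carryover, and whether only that prep was used fresh. Equal protein also doesn't mean equal vesicles, so check leftovers for particles per µg, CD9 and albumin. If they differ, dose by particles.

Before making more, tune the assay without exosomes: starve the 4T1 overnight and confirm that 10% serum below clearly beats 1%. Then run leftover preps side by side towards 1%, in triplicate, counted blind. If all are flat while the positive control works, accept the negative for simple addition. Masking by the 4T1's own exosomes is a long shot, testable by lowering their release with non-toxic GW4869 and adding yours back.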